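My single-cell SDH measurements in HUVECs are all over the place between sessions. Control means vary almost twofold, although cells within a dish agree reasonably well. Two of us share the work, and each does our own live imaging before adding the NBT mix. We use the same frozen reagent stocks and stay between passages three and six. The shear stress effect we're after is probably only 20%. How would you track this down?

My first suspect is the live imaging, since light exposure, dye loading and time out of the incubator can affect the subsequent stain, and each of you does that separately. Check whether either of you uses MitoTracker Green, which can lower SDH activity even after washing, though its effect in HUVECs is uncertain. Plot your existing control means by operator, dye, imaging duration, confluence and passage. Also compare imaged fields with unimaged ones in the same dish, where weaker staining would point to light damage.

Then split one flask into eight dishes. On the same day, each of you stains two after your usual imaging and two unlabelled, straight from the incubator, using one batch of mix and one readout. If only the imaged dishes disagree, agree on a single labelling protocol, light dose, medium and time on stage. If dyed dishes read low, test the dye without imaging. Should that lower activity too, switch to matrix-targeted GFP, checked the same way, or measure SDH in unlabelled sister dishes. If the unimaged dishes differ by operator, watch each other stain. If everything agrees, repeat on another day to look for culture or mix variation.

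The next likeliest cause is reaction timing and temperature. Prewarm the mix to 37 °C, standardise rinsing and any permeabilisation, and add PMS, if used, at the last moment because it is light sensitive. Take readings every minute or two to find the linear range, and ideally use the slope as your measurement. Include a blank without succinate and with about 10 mM malonate.

After that, consider the cells and the readout. HUVEC metabolism shifts with confluence and feeding, so fix the donor lot, seeding density and time since the last medium change. Measure optical density against a cell-free background at fixed camera settings, since raw intensity follows the lamp. Reimaging one stained, fixed dish each session will expose optical drift.

Even if some variation remains, you can detect 20% by pairing shear and static dishes within each session, with the same operator and mix. Analyse log-transformed dish means with session as a block, and use the scatter of the first three or four paired ratios to decide how many sessions you need.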